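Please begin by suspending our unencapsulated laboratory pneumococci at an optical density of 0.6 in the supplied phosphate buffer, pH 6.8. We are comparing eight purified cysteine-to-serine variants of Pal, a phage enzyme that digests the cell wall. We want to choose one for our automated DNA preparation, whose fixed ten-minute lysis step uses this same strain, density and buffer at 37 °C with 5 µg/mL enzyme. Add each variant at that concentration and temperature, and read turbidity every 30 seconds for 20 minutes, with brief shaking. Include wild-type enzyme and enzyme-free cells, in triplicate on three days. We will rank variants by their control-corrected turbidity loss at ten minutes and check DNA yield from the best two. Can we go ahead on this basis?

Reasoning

Turbidity falls as Pal cuts the wall and the pneumococci rupture, so the reading is closely tied to the event that releases DNA. The strain, density, buffer, temperature, dose and ten-minute time point all match the automated step. A variant that performs well here is therefore performing the job for which it is being chosen.

Pneumococci can lyse by themselves through their autolysin LytA, and settling can also change the reading. Enzyme-free cells measure both effects, shaking limits settling, and repeating on three days captures differences between cultures. Any help that LytA gives once Pal has damaged the wall would also occur in the real preparation, so it would not make the ranking misleading.

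Replacing cysteines could alter folding, stability or catalytic activity, and equal masses of protein may contain unequal amounts of active enzyme. That would matter if the aim were to explain the role of each residue. Here the process uses a fixed 5 µg/mL, so a variant that is partly inactive, or that fades within minutes at 37 °C, deserves its lower score.

Several variants might clear the suspension before ten minutes and finish in a tie. This would hide differences in initial rate, but enzymes that all complete lysis within the allotted time are equally adequate for that step. Readings every 30 seconds will in any case show whether a plateau has been reached and how much time each has to spare, with wild type as the benchmark.

Finally, loss of turbidity need not translate exactly into recovered DNA, because released DNA can be degraded or trapped in debris. The variants are expected to cut the same bond in the same cells, leaving little reason for a large reversal in order, and the yield check on the best two measures the desired outcome directly.

None of these concerns is likely to lead to a wrong choice, and the design fits its purpose well. Go ahead as planned.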